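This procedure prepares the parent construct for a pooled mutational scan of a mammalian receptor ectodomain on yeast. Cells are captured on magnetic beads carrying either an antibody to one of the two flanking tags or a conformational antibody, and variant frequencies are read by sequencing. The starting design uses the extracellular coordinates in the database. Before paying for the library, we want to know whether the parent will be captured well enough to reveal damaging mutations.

1. Inspect both ends first. Database coordinates can include a hydrophobic membrane-proximal stretch that, like a native signal peptide, suppresses both tags and conformational binding, leaving little capture for mutations to reduce.
2. Build parents with and without each such segment, sparing the fold and required epitopes. The evidence rests on one protein, so test yours.
3. In three inductions, divide each captured fraction by the trimmed parent's. Reduced capture through both tags indicates poorer display. Confirm by staining, because beads can saturate.
4. Use the best-displayed, best-binding parent, and suspect the fold only if trimming leaves binding weak.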